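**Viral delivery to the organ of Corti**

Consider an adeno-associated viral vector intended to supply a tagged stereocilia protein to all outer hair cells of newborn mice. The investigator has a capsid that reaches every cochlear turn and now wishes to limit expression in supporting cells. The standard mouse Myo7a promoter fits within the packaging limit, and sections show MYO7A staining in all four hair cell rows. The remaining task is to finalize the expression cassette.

A vector that enters a cell still needs a promoter that works there, and this cassette needs a different one. MYO7A staining pools several isoforms, whereas the standard fragment represents only the canonical transcript. Its activity is high in inner hair cells, low in apical outer hair cells and negligible in basal outer hair cells, which appear to use another start site. Viral versions give inconsistent outer hair cell expression, so good delivery cannot guarantee coverage.

Build candidate cassettes with Pou4f3 or Myo15 regulatory elements. Alternatively, if space permits, package CAG, a loxP-flanked stop, the coding sequence and polyA, in that order, and inject Atoh1-Cre or Gfi1-Cre pups. These choices rest on general practice, and none should be assumed best.

Validate each vector at the age when the protein is required. Using identical imaging settings, score inner and outer hair cells separately in all three turns. Report the fraction carrying the tag and the ratio of tag intensity to MYO6, a reference that is stable along the cochlea. Select the cassette by its outer hair cell coverage, especially at the base.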